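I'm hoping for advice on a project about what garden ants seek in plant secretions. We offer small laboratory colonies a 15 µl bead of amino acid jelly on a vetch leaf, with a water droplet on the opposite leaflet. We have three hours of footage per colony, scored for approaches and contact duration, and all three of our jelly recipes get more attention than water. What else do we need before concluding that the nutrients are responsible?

You need to know how ants treat jelly without nutrients. In fruit flies, bare agar can far outscore water and even rival food. Whether ants behave similarly is uncertain, so test it.

Offer every recipe alongside a 15 µl bead containing only agar and water, firm enough to persist for three hours. Separately, offer that bead alongside water to measure its own appeal. Randomise positions and keep drinking water available.

Calculate jelly-to-agar ratios for approaches and contact within each pairing, with confidence intervals across colonies. A recipe that beats only water has not shown attraction to nutrients.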